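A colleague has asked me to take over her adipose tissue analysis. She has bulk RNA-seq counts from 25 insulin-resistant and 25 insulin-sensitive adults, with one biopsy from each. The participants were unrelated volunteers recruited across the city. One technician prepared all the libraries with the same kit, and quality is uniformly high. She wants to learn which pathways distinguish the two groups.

The thing to establish first is what a replicate is, and here each one is a different, unrelated person. That typically puts dispersion around 0.2, so GSEA with phenotype permutation should suit these data.

I would hesitate with near-identical cultures. At very low dispersion, signal-to-noise scores rise with abundance, and a few heavily read genes can make a set look enriched against shuffled labels. Between people, biological variation overtakes counting noise at quite modest counts, so scores level off early. Careful library preparation doesn't remove that variation.

I'll apply median-of-ratios normalization, rank by the default (μ1 − μ2)/(σ1 + σ2), and permute the participants' labels 1,000 times. During routine quality control I can confirm that edgeR dispersions mostly exceed 0.1 and that score spread is flat above a few tens of reads. Fifty people provide plenty of permutations, and shuffling whole samples preserves the correlation between genes, which a preranked run would discard. I'll send her the enriched sets with their false discovery rates and leading-edge genes.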